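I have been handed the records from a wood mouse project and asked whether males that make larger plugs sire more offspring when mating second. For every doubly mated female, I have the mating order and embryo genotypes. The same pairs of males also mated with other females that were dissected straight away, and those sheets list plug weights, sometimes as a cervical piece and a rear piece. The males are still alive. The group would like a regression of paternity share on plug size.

Before fitting anything, I need a predictor that really belongs to one male. The rear weight looks convenient, but it may be only part of the second male's plug. In bank voles, more of his material can sit in the cervical piece along with his rival's, even when the split is clean. My regression could end up relating paternity to where the plug happened to break.

Could I adjust the weights? I have no correction factor, and the limited vole evidence does not tell me how often wood mouse plugs mix. Checking origin would have required isotope labelling. The total will not serve either, since it may include whatever remained of the first plug.

I will keep the positions, weights and totals on file, set both individual masses to missing for suspected mixed plugs, and report how many that affects. Then I will request a single mating for every male, after at least a week's rest, and use that plug mass as my predictor. If some males cannot be remated, I can consider seminal vesicle mass, provided it predicts plug mass among those that can. The paternity model will have to wait for those measurements.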